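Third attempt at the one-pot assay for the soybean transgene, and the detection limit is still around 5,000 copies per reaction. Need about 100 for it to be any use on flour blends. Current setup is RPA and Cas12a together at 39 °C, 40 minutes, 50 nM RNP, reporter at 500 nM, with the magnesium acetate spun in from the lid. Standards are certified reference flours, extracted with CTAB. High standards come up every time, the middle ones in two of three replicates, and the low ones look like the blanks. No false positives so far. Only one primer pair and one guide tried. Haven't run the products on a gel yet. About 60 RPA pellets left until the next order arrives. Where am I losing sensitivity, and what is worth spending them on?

Most likely Cas12a is cutting the template and early amplicons before RPA gets going, so only the high standards outrun it. Spend the first pellets on separating the two steps.

To stretch them, rehydrate pellets as a master mix and divide each pellet's worth into four 12 µL reactions. Run blanks and 100, 1,000 and 5,000 copies in triplicate, both as one pot and as 20 minutes of RPA followed by 2 µL into Cas12a mix. That takes six pellets. Open tubes away from your setup bench, and clean up some product for a gel.

The causes, likeliest first, are these:

1. Cas12a is competing with amplification. If two steps reach about 100 copies, keep the RNP in the lid and spin it down after 20 minutes, with magnesium added at the start. If everything must start together, try 10 to 25 nM RNP or a guide at a suboptimal PAM. Allow 12 pellets.

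2. The primers are weak. Suspect this if two steps also fail and the band is faint or mostly dimer. Screen three forward against three reverse primers, 30 to 35 bases long, for a 100 to 200 bp product. Allow 15 pellets.

3. The extract is inhibitory, through CTAB carryover or too much DNA. Spike 1,000 copies of purified amplicon into both water and non-GM extract. If only the extract suppresses it, column clean and reduce the input. Allow four pellets.

4. The guide is slow. Check this without pellets on 1 nM purified amplicon, which should give a clear rise within 15 minutes. Replace it if not.

Mix the RPA again at four minutes, which helps at low copy number. Also check that your figures are transgene copies, since 100 ng of 0.1% GM soybean DNA holds only about 90.

Keep the remaining pellets for 20 replicates at 100 copies in real blend extract, aiming for 19 positives.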